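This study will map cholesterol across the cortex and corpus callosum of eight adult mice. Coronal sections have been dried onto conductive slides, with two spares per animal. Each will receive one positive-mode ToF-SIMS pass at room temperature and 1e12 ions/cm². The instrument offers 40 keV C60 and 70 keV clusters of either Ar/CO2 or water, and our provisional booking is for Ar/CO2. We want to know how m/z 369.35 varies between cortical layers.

Counts at a fixed dose depend on how much material each impact ejects and ionises, as well as how much survives intact. Ar/CO2 fragments cholesterol less than C60, yet under these conditions it gives less m/z 369.35 and can leave grey matter almost blank. C60 is also uncertain in cortex, where its performance differs between labs.

We will therefore change the booking to start with water clusters. Cluster size will be beam energy divided by the product of target energy per mass and constituent mass: 70,000 eV / (0.20 eV/u × 18 u), or roughly 20,000 molecules.

That setting is a pure-film optimum, and the beam rankings have little replication. Before imaging study sections, we will run all three beams on fresh areas of the spares at matched dose. For each beam, we will average yield = counts / (dose × area) over five cortical and five callosal areas separately.

We will keep water unless another beam shows cortical cholesterol better. Contrast will be interpreted only after the callosum-to-cortex ratio has been compared with independently measured concentrations.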